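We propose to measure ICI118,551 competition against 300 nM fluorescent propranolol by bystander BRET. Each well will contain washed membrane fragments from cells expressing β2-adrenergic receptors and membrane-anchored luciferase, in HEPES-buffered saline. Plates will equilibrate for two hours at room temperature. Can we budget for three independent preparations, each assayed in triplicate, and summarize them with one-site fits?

Review. Replication helps only if the fitted model is appropriate, and a one-site model assumes that the competitor leaves the number of detectable receptors alone. A drug that changes that number introduces a bias that no averaging removes. With intact cells, these ligands at this temperature give a low-dose rise in BRET, even when dominant-negative dynamin is present. The likely source is a cellular response, possibly export of receptors to the surface.

Such a response needs working cells. Your wells contain washed fragments, without the cytosol or energy supply for vesicle traffic, so no fresh receptors can be delivered beside the luciferase.

The proposed schedule and replication are reasonable. Average the triplicates, fit each preparation separately, and report the mean log IC50 with its uncertainty, counting the three preparations as your independent replicates.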